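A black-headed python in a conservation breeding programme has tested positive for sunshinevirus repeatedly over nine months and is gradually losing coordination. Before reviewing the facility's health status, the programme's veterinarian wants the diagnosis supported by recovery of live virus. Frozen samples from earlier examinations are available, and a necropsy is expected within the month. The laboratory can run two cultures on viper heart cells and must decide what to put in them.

Most people would try brain first. However, lesions record accumulated injury, whereas culture requires virus that is viable at sampling. In chronically infected carpet pythons, damaged brain seldom supplies it.

Shedding, meanwhile, persists and fluctuates. If serial swabs have loads L₁ to Lₙ, then max(L₁, …, Lₙ) ≥ Lₙ, so the best of the series always matches or beats the final swab. To the extent that qPCR load tracks infectivity, that swab offers the better chance.

It follows that you should collect oral-cloacal swabs weekly into buffered saline, freeze portions, and culture the highest-load sample, archives included. Bacteria and fungi are mostly larger than the virus, so vortex, clarify, filter at 0.45 µm and add antibacterial and antifungal agents.

Organs offer only one draw. Spend it on pooled, homogenised, clarified liver and kidney, which often remain productive.

Passage weekly and confirm syncytia by supernatant qPCR against uninfected-animal controls. The ranking is unproven in black-headed pythons, so freeze spare tissues, including brain, to check it later.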